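Evolutionary trees are used to put a genus name on a bacterial gene sequence. I read today that among close freshwater relatives, small errors in the reference alignment can produce the wrong name. Changing the tree method doesn't help, because every method inherits that alignment.

I also read that two ways of disabling a fly gene can both yield sickly adults when inherited loss of the gene does no harm. These may be unrelated artifacts, indistinguishable because sickness is so unspecific. In both stories, the confirming test is open to the same kind of failure as the original.

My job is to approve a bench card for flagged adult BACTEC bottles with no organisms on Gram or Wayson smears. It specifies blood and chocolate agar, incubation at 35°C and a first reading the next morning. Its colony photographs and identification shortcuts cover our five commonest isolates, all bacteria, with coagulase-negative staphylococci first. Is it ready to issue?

The card treats whatever survives two related tests as an ordinary sample, yet a shared blind spot would sort that sample by type. My stains are like the tree methods, with a small drop of broth as their common input. As with the flies, I can't be sure of the mechanism, though sparse or clumped cells might never reach either slide. The card could prime staff to mistake small pale yeast colonies for staphylococci.

It isn't ready. On the single-centre evidence available, I should expect about half of the isolates from these bottles to be yeasts, mostly Candida albicans, and very few to be coagulase-negative staphylococci. Differences in miss rate outweigh prevalence. I'll put yeasts first and state that two negative smears don't exclude candidemia. Then I'll sort a year's isolates by group into Gram-visible, Wayson-only and missed by both, work out each group's miss rate at each step, and revise the card to match.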